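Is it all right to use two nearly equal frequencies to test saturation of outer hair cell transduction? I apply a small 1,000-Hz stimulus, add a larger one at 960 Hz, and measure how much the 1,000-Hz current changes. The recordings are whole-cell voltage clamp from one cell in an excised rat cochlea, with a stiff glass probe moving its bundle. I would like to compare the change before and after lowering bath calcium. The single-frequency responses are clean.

Keep your two frequencies and do the subtraction as planned. Extract the complex current at 1,000 Hz in each condition, then subtract the two-frequency response from the single-frequency response. A 100-ms window holds whole cycles of both stimuli and separates them cleanly. Interleave the conditions, use repeats to judge noise, and monitor series resistance through the solution change. Also confirm that adding the larger drive leaves the glass probe's 1,000-Hz motion unchanged.

Close spacing becomes a concern in round-window recordings from an intact cochlea. There, the added tone suppresses many cells around the traveling-wave peak, whose currents arrive with different phases and largely cancel. The resulting difference is small, and separating the tones by about an octave helps by selecting cells that respond in step.

You are measuring the current of one directly driven cell. There is no traveling wave and no sum across cells, so that cancellation cannot occur. Choose your averaging from the noise you observe, and read the difference as the larger stimulus's effect on that cell's response.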